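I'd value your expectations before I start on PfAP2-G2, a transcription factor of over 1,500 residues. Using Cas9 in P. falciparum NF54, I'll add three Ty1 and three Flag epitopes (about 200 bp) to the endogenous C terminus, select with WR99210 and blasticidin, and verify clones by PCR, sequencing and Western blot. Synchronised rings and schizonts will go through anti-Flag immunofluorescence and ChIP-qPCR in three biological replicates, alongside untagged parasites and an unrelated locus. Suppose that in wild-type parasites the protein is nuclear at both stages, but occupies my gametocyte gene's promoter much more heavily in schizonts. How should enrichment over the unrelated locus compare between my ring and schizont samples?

The first thing I'd ask is whether the tagged protein will behave like the native one, since that is what you'll actually be measuring. About 200 bp adds roughly 65 residues to a protein of over 1,500. To change your comparison, that short, flexible tail would have to disrupt folding, nuclear import or recruitment to DNA, or be hidden from the antibody specifically in schizonts. Nothing here points to any of those. The gene keeps its own promoter, so expression timing should be largely preserved, and your Western blot and immunofluorescence would reveal truncation or mislocalisation. I'd expect it to report faithfully.

Next, schizonts have many nuclei and yield far more chromatin per parasite than rings. Would that alone create a difference? It raises the copy number of your promoter and the unrelated locus together, so expressing each as a fraction of its own input and then taking the ratio cancels it. Rings may give noisier values because there is less material, but your three replicates will show that scatter, and the untagged parasites give you the antibody background at each stage.

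Nuclear staining at both stages is no reason to expect equal ChIP signals, either. Immunofluorescence tells you which compartment the protein occupies, while ChIP tells you how often it sits at one particular sequence. A factor can be in the nucleus throughout and bind a given promoter mainly at one stage.

So enrichment over the unrelated locus should be clearly higher in schizonts than in rings. Rings should show modest enrichment or lie near background, depending on how much binding remains, and untagged parasites should give a ratio near one at both stages.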